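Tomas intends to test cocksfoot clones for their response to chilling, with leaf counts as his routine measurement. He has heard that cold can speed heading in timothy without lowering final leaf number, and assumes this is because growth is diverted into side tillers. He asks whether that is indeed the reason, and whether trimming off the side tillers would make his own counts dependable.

The effect is real in greenhouse-grown timothy clones. Most accessions keep nearly the same final leaf number even where cold greatly hastens heading or is needed for it. The reason is unsettled. Diversion into side tillers is one possibility, but leaves added during chilling and tillers that never head may also blur the counts. Tomas therefore cannot rely on trimming as a cure.

The mismatch has not been established in cocksfoot, so he should leave the plants intact and record heading alongside leaves, which takes little extra effort. Chilled and unchilled plants should share a bench from the same date. He should note heading dates, list non-heading plants separately, and distinguish generative tillers from those that only elongate.

A stated 16 h day is a sensible starting point, since timothy fails to flower at 12 h and can conceal its cold requirement at 20 h.

If leaf reductions track heading across repeated runs, he can retain the counts for this material. If cold improves heading without reducing them, he should classify his cocksfoot by heading.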